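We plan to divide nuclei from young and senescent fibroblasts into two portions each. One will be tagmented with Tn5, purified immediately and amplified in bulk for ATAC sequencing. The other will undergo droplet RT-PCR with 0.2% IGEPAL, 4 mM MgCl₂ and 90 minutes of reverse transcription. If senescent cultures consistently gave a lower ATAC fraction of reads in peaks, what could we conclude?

A long incubation raises the possibility that a sample changes before it is read, much as apolipoprotein F drifts off its carrier particles in plasma frozen for months. When tagmented nuclei enter droplets, 4 mM magnesium improves RNA recovery but lowers the fraction in peaks, apparently through surviving Tn5 and adapters. That design calls for 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked adapter complement.

Here, however, the droplets receive only untagmented nuclei, and the ATAC material never meets their buffer. Neither additive is needed. Conclude that the senescent preparations give less concentrated accessibility signal, and apply the ordinary checks of nuclear integrity and sequencing depth before attributing that to biology.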